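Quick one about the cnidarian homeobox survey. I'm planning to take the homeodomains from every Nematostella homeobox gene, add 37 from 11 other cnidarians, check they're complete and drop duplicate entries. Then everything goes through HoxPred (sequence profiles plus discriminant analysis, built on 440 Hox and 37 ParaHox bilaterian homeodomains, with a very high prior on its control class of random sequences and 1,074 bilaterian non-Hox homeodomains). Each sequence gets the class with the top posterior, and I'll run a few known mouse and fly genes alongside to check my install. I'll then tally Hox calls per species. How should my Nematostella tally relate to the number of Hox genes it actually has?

Let's start with what separates our sequences from the training set besides being Hox or not. Every training homeodomain is bilaterian, whereas cnidarian Hox genes split off before the bilaterian groups had fully taken shape and have evolved separately for roughly 600 million years or more. A real Nematostella Hox gene can therefore lack the residues that define any one bilaterian class.

Where does such a sequence go? We have narrow Hox classes competing with a broad control class that already contains many real homeodomains, including close relatives of Hox. A divergent Hox gene may fit that class about as well as any other, and the very high prior then settles the contest. To be harmless, this would require nearly every cnidarian Hox gene to match a bilaterian class strongly enough to overcome the prior. That is plausible for the better conserved anterior-like genes, but unlikely for those such as Anthox1 and Anthox1a, whose affinities are much less clear. With only about half a dozen to seven commonly recognised Hox genes, losing two or three matters.

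Could false positives make up the difference? We might pick up a Hox-like neighbour, but the same prior and the non-Hox training sequences suppress those calls, so we shouldn't expect the errors to cancel. Our mouse and fly genes won't reveal the problem either, because they resemble, or belong to, the training data.

So we should expect the tally to fall below the true number, with divergent Hox genes assigned to the control class, sometimes with confident posteriors. We can see how many by following the annotated Nematostella Hox genes through the run, repeating it with a flatter prior and, if possible, a less restrictive control class, and checking changed calls against gene trees and genomic linkage. Until then, a control call in a cnidarian isn't evidence that a Hox gene is absent.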